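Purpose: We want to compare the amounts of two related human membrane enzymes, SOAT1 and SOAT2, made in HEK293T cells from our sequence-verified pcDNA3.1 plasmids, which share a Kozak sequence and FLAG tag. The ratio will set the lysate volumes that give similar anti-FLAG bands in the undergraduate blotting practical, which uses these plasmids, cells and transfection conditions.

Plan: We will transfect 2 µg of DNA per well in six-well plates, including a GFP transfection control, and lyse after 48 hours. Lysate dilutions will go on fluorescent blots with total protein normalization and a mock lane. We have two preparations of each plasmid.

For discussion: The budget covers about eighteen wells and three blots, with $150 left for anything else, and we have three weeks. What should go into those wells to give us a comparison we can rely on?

The ratio only has to predict what the students will see with these same plasmids, cells and conditions. If one construct transfects less well, or its protein turns over faster, that belongs in our number. The same goes for differences in extraction, transfer or antibody access to the FLAG tag. These would matter for a claim about molecules per cell, but they should recur in the practical, so we have no need for a purified standard, qPCR or a cotransfected normalizer.

What could mislead us is signal that disappears unpredictably. SOAT1 and SOAT2 both cross the membrane many times, and such proteins tend to aggregate when boiled in SDS. Material stuck in the well is lost from the band while the total protein stain still looks normal. The two enzymes may suffer unequally, so a small change in heating could shift the ratio considerably. A background anti-FLAG band could also inflate the weaker signal, but our mock lane will reveal that, and our dilutions will show whether the stronger signal has stopped rising in proportion to load.

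That leaves variation between DNA preparations and between transfection days. With two preparations of each plasmid, we can see whether an apparent difference between enzymes is really one poor tube of DNA. Separate days will probably vary more than neighboring wells, so they are the better use of our replicates. Three rounds fit within three weeks, and we can be fairly confident that they will give enough precision for bands that need only look similar.

We should therefore run one plate on each of three days, with one well for each SOAT1 preparation, one for each SOAT2 preparation, one for GFP and one mock. Each plate gets one blot carrying dilutions of both enzymes. We should warm the samples at 37 °C in sample buffer instead of boiling them, and write that same handling into the class protocol. The geometric mean of the three ratios, converted back to lysate volumes, sets the loading, and the $150 can stay unspent.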